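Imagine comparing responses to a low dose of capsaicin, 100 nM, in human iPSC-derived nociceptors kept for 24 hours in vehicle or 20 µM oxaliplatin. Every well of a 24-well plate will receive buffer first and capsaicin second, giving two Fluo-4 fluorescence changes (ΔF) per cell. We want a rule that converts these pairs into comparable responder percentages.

Count a cell when its capsaicin ΔF exceeds min(buffer mean + 3 SD, C), calculated per well. Fix C beforehand, above vehicle buffer noise and below clear capsaicin responses.

The rule follows from the makeup of the control. After this exposure, buffer evokes real transients in some cells, an effect known from one line and pipetting setup and worth checking here. Let a fraction f respond with amplitude B, and ignore noise. Then:

Mean = fB

SD = B√[f(1 − f)]

Usual cutoff = B(f + 3√[f(1 − f)])

At f = 0.05, the cutoff is about 0.7B, and at f = 0.10 it equals B. A small active minority thus sets the bar for every cell, and any weaker capsaicin response is rejected. C bounds that rise. The algebra does not tell us how many true responders are regained, and that remains unsettled in practice.

Cells exceeding C after buffer might also pass without sensing capsaicin, so report them separately and repeat the comparison without them. Alternatively, suppress their buffer responses with 3 µM tetrodotoxin, which preserves TRPV1 responses. Leave technically noisy wells uncapped, and apply C wherever the spread comes from real transients.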